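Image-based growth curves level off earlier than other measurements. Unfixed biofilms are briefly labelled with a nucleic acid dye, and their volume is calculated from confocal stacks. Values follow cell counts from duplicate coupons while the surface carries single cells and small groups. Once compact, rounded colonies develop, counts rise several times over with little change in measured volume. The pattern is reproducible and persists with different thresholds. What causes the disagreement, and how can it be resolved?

Most likely, the dye is labelling only the outside of compact colonies, which can happen even in thin, sparse biofilms. Outer cells and extracellular DNA bind it before it reaches the centre, so the interior is scored as empty at any sensible threshold, in every replicate. Projections can hide this, so inspect vertical sections through the largest colonies at each time point:

1. A bright shell around a dark core suggests poor penetration, though real cavities look similar. Stain for 30 to 60 minutes with a generous volume of a permeant dye, such as SYTO 9. Try concentrations from 5 µM to above 20 µM, checking background on sterile coupons. If the core stays dark, fix and permeabilise a duplicate before staining, which also eliminates dye efflux.

2. Fading with distance from the objective suggests scattering or refractive index mismatch. Use water immersion and increase laser power with depth. Cryosections are the fallback for very dense colonies.

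3. Uniformly bright colonies suggest that cells are becoming smaller or more tightly packed. Both measurements may then be correct, which can be checked by measuring cell size and spacing at high magnification.

4. Flat, truncated tops mean that the stacks end too soon. Reset the limits for each field.

The quickest test is to image one colony at low power after 10, 30 and 60 minutes in dye. A core that fills in while the outline stays constant confirms incomplete staining. Treat volumes from hollow colonies as lower bounds. Existing stacks may be partly rescued by measuring the volume enclosed by each colony's outline, but report both values, since this may include real voids. Use the counts for growth rates until the revised method is validated, ideally against counts or ATP from a second piece of each imaged coupon.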